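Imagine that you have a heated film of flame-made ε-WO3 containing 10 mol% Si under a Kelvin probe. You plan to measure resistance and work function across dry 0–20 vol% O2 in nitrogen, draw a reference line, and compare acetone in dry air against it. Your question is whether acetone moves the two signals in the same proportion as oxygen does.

There is a tungsten oxide for which this plan breaks down. Flame-made, undoped γ-WO3 gives a non-monotonic relation between resistance and work function in dry oxygen, so it offers no line to compare against. But look at our sample. It is the silicon-stabilized ε phase, and that material gives a usable oxygen line. The ordinary comparison is the right one.

Collect settled readings down and up the oxygen range, confirming as usual that they retrace. Express both signals relative to dry synthetic air and fit ln(R/R_air) = Δφ/(mkT) to the oxygen points. Now, for each acetone reading, multiply ln(R/R_air) by that mkT. You have the work function shift that the oxygen line predicts at that resistance, ready to set beside the measured shift.

Expect the two to part company. With acetone, this material gives a steep, scattered relation, and work function almost stalls while resistance continues to drop. You don't need to settle the cause to see that this answers your question. So keep the oxygen reference, and report how far acetone departs from it.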